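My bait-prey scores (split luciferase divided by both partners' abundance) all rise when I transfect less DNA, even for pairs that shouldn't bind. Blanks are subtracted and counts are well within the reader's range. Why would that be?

The likeliest reason is that dividing by both abundances overcorrects. The score assumes that light scales with bait times prey, but it often changes more slowly, even for nonbinders. If halving both proteins only halves the light, the denominator falls fourfold and the score doubles without any change in binding.

Three things can produce this pattern.

- Some background doesn't scale with the product, which best explains your nonbinders. Blanks miss light from the large fragment alone, so measure single-construct wells at each dose and subtract that too.
- Complementation is saturating, because at high expression the fragments can pair even on unrelated proteins. Reduce DNA and see whether scores level off.
- Abundance is underestimated at the low end, for example through oversubtracting blot background. Check a lysate dilution series and use only its linear range.

To distinguish them, run a known pair, a nonbinding pair and each construct alone over five twofold DNA steps, keeping total DNA constant with empty vector. Substantial single-construct signal indicates background, scores that flatten only at low doses suggest saturation, and a nonlinear lysate series implicates the abundance assay.

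If no dose range gives stable scores, report fold over a nonbinding control at matched expression. For a larger panel, include a few dozen presumed nonbinding pairs spanning your expression range, fit their log signal against log(bait × prey), and score each candidate by its distance above that line. A straight line may not suit your reporter, so check that nonbinders left out of the fit score near zero throughout. Choose the dose that best separates positives from negatives, and be wary of top scores from your faintest constructs.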